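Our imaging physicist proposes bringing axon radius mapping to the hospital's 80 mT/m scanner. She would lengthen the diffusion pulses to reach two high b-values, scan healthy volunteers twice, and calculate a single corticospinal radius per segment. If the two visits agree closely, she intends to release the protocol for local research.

The acceptance test needs a second estimator. On one 300 mT/m system at least, healthy corticospinal radii from the spherical mean typically exceed those from spherical variance by roughly 10%, while both pass a rescan test. That is reason to look for a mismatch here.

Begin with synthetic cylinders at her actual timing and noise. Weaker gradients reduce sensitivity to radius, and longer echoes cost signal, so failure to recover known radii means redesigning the acquisition or fit.

Next, fit the volunteers' data with order-six harmonics and a Rician noise model. Pool zeroth- and second-order norms within coherent segments. Compute both closed-form radii with her timing, D₀ = 2.5 µm²/ms and parallel diffusivity from b ≤ 6 ms/µm². Apply paired tests and Lin's concordance, and revisit the fit if parallel diffusivities of 2.0–2.6 µm²/ms can remove a difference.

Variance alone is a poor fallback. It suffers more noise bias, and in simulations it escapes somas but still rises with astrocytes and oligodendrocytes.

Release the protocol only after these checks, with any enduring mismatch reported as two effective MR radii and no stated cause.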